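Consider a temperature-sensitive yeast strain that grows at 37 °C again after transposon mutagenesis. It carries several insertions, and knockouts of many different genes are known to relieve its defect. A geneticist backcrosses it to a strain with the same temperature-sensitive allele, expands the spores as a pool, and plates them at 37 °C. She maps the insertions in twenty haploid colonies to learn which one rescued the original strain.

A colony can arise by inheriting the original suppressor or by acquiring a new one. Suppose half the plated cells carry the original, and a fraction u of the rest have new suppressors. The noncarrier fraction among survivors is e = (u/2)/(1/2 + u/2) = u/(1 + u). Many target genes, and any growth advantage in the pool, raise u. These absences are real, so deeper sequencing cannot remove them.

For n independent colonies, demanding the insertion in all retains it with probability (1 − e)^n. Allowing k absences raises this to the sum of C(n, j)e^j(1 − e)^(n − j) for j from 0 to k. Choose the smallest k giving more than 95%.

With an illustrative e of 0.03, requiring twenty retains the cause only 54% of the time, whereas requiring eighteen gives 98%. An unlinked insertion reaches eighteen only about 0.02% of the time.

She should therefore keep insertions found in at least eighteen, confirm absences by PCR, and cross those colonies to the original suppressor background to test allelism. Nonallelic suppressors leave a candidate intact, and their frequency checks her guess for e.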